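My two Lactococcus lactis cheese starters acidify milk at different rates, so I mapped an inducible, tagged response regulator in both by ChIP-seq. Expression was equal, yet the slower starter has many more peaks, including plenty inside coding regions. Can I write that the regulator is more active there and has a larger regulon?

Not yet, because extra peaks can accompany lower phosphorylation. Equally expressed regulators can differ some fivefold in phosphorylated fraction, obscuring sites in either starter. Repeat both, with replicates, at a low dose and roughly quadruple that dose. Measure shifted over total regulator on Phos-tag gels using cold, unboiled lysates. With those values beside you, compare enrichment at individual promoters, then separately elsewhere. Anything meeting the same cutoff in each starter at either dose is shared. This pattern has not held in every lab, so test a kinase knockout of your more phosphorylated starter.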